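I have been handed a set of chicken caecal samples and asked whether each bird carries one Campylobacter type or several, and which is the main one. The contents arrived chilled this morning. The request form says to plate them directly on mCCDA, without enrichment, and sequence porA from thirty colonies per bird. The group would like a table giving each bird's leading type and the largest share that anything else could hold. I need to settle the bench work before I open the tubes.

If thirty picks match, I could quote 1 − 0.05^(1/30), about 9.5%, as a 95% upper limit on other types. But what would that be a share of? It covers only colonies I can pick. An abundant type can grow on the same plate and never reach my loop, and unanimous picks can belong to a type holding only about a fifth of the direct reads. Spreading growth might explain this, though that is unproven. Extra picks would carry the same bias.

So I need to sequence both the sample and the whole plate, which means saving material today.

1. I will mix each sample, freeze a portion and plate another. After picking isolates, I will sweep up everything, including confluent growth.
2. I will extract DNA from both, bead beating the frozen portion, and dilute against PCR inhibition, starting at tenfold.
3. I will amplify the porA short variable region in triplicate with a high-fidelity polymerase and sequence deeply, alongside blanks and a known mixture.
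4. I will infer exact variants, allowing different lengths, and drop chimeras, sequences with stop codons and variants with ten or fewer reads overall. Rare survivors could still be errors or barcode cross-talk.
5. Once rarefaction curves plateau, I will subsample to equal depth.
6. I will compare direct and sweep proportions by Bray–Curtis dissimilarity, 1 − Σ min(pᵢ, qᵢ). My table will take abundance from direct reads and culturability from sweeps.
7. For any unpicked type at frequency p, I will calculate (1 − p)^30. A tiny value points to systematic disagreement.

The evidence for this bias covers few flocks and one medium, and PCR can skew proportions too, so my known mixture matters. Wherever I end up with only matching picks, I will write, "One type was detected among thirty colonies, and other types, even abundant ones, cannot be excluded."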